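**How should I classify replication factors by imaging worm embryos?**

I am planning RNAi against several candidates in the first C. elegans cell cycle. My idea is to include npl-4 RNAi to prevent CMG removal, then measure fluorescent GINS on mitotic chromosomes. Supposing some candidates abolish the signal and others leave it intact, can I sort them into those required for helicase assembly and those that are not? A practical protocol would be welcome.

**Best answer**

Mitotic GINS in this assay comes from helicases that formed earlier in the cycle and remained on chromatin with unloading blocked. A retained signal therefore shows that assembly happened. A missing one is ambiguous: you can get it by depleting SLD-2, an activator that works after GINS and CDC-45 are recruited. What you need most is the early history of each embryo.

1. Put L4 animals on RNAi food for 48 hours at 20 °C. Include npl-4 alone, and npl-4 combined with each candidate, with sld-2, and with the assembly factor dnsn-1.

2. Confirm depletion. For a stubborn target, consider tagging it with GFP, feeding GFP RNAi and checking for signal loss, with your reporters in mCherry.

3. Image GINS and histone at 24 °C at 10-second intervals, from meiosis II anaphase until first mitosis. Wherever GINS comes and then goes, stop using the mitotic value.

4. As a first substitute, try GINS on the female pronucleus's condensed chromosomes, making sure it separates your controls. When decondensation is late, persistent GINS argues for defective activation, whereas no GINS despite normal licensing suggests defective assembly. Partial assembly defects need their own known controls.

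5. For apparent activators, check that CDC-45 is bound and early EdU incorporation falls. You can permeabilise embryos by mixing perm-1 bacteria 1 in 5 into the other RNAi food. Use a 10-minute pulse, but verify the nominal 20 mM first, since that is 1,000-fold above cell-culture use. SLD-2 loss gives about a fourfold drop. Reduced EdU by itself cannot distinguish the two defects.

6. Repeat in mcm-10 deletion worms to look for overlapping activators. Removing both SLD-2 and MCM-10 extends the delay and lowers synthesis further, while GINS and CDC-45 still build up.

Film every candidate from meiosis II, and leave any with only a blank mitotic image unclassified.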